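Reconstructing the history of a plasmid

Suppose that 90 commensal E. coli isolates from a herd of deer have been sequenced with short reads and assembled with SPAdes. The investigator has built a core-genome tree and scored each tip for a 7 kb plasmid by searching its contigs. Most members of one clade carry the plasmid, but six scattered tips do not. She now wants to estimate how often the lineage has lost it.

Each isolated negative tip will tend to be counted as an evolutionary loss, so the estimate rests on those six calls. Any of them could have been created by the assembler, which can eliminate a whole plasmid despite having enough reads to build it. Inspecting the final graph offers no independent support, since graph and contigs emerge from one simplification process. Even if only a few percent of carriers are affected, they could supply much of the apparent history. Verify every negative tip before fitting a model.

1. Combine the plasmid reference with that isolate's assembly and align its trimmed reads to both at once. Sequence common to the two will then be recognized as ambiguous.
2. Divide the number of covered plasmid bases by plasmid length to obtain breadth. Divide median plasmid depth by median chromosomal depth to obtain relative depth.
3. Choose thresholds from confirmed carriers and negative controls. This matters because the mapping procedure is reasoned rather than formally validated.
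4. Rescore the tip as positive if coverage is nearly complete and depth resembles that of carriers. Coverage of mobile elements alone does not qualify. Very shallow coverage may indicate contamination or carriage by a minority of cells.
5. Reassemble with plasmidSPAdes and repeat the search, particularly when mapping is positive or the reference is distant. Another assembler or different k-mer sizes may help. An empty result is inconclusive, as plasmidSPAdes overlooks plasmids whose depth matches the chromosome's.
6. Settle doubtful tips by PCR on the extract that was sequenced.

Now estimate losses from the revised table, coding unresolved tips as unknown. Describe adequately sequenced negatives as "not detected in the reads". Even these may have lost the plasmid during culture, extraction or library preparation, so an inferred loss need not have happened in the deer.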